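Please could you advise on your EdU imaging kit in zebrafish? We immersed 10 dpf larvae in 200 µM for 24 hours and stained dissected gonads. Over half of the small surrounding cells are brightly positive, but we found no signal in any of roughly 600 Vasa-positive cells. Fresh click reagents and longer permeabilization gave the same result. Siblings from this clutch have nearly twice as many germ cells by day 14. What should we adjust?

Your germ cells are probably dividing without incorporating enough EdU. At this age, immersion can label the soma and miss the germline, possibly through poor uptake or weak thymidine salvage. This varies between labs, so confirm it in your fish. The bright neighbors show that detection works, so stop adjusting the click reaction.

1. Stain spare gonads for Vasa and phospho-histone H3 or PCNA, which need no uptake. Positives would point to a labeling failure. For phospho-histone H3, use tyramide amplification with a no-primary control, and count nucleus-wide signal as well as mitotic figures. Positives should be plentiful, giving a relative index of proliferation.
2. If you need S phase labeling, try BrdU, starting at 10 mM for 4 to 24 hours, with 2 N HCl before antibody detection. It may share the problem, so pilot it first.
3. Sample days 10 to 14 daily, in case division starts after your pulse. Count germ cells in treated and untreated siblings to check for EdU-induced arrest.

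Use phospho-histone H3 and counts as your readout, and don't interpret the zero as quiescence.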